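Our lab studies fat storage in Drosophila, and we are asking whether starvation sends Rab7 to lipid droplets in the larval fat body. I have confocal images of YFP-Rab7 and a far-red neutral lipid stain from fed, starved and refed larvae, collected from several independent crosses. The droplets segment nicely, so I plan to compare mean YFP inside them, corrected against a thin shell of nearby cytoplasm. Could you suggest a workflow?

Your images arise from dye inside droplets and Rab7 on membranes that may stop beside them. Recruited Rab7 could therefore miss your mask and brighten your shell, reading as a loss.

First plot intensity across droplets in each feeding state. If the peaks are offset anywhere, score nearness throughout. Threshold both channels, then tally droplet (m), Rab7 (p) and either-channel (u) pixels within a moving window whose size you fixed on pilot controls. Average min(m/p, p/m) × (m + p)/(2u) wherever both appear. This score has had little testing, so also compare puncta-to-droplet distances with randomized cytoplasmic positions.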